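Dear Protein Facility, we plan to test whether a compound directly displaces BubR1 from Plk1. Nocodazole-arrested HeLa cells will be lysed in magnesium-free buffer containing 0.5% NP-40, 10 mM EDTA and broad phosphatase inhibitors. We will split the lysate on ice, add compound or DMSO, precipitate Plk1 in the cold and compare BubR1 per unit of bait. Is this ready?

Dear colleague, a single inhibitor comparison can mislead when the drug also disturbs a linked process feeding the same signal. In treated cells, BubR1 recovery can fall by a third to over half without competition, probably because inhibiting Plk1 weakens priming by Cdk1. Reports are mixed, so anyone dosing live cells should check, using phosphorylated PBIP1 and a compound-resistant bait.

That route, however, needs phosphate to be turning over while the compound is present. Yours arrives after lysis, when EDTA has deprived the kinases of magnesium and the phosphatases are inhibited. Both tubes therefore contain equally primed BubR1. Go ahead as written, and calculate inhibition as one minus the treated BubR1-to-bait ratio divided by the DMSO ratio.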